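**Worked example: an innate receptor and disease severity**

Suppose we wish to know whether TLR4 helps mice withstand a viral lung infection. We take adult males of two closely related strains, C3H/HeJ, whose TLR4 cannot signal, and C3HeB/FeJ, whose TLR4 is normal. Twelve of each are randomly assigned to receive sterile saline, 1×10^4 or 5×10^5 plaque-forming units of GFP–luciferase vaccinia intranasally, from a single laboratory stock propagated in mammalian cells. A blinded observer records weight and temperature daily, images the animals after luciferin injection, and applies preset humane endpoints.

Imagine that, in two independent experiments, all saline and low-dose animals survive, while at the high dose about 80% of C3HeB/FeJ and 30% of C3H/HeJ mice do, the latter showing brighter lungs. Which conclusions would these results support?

Let's imagine we credited TLR4 wrongly and ask what the saline groups could have missed. One candidate is endotoxin in the virus stock, which only C3HeB/FeJ mice would sense and which would be present in both experiments. To explain the result, a small inoculum would have to carry enough to prime the lungs and raise survival from 30% to 80%. A stock grown in mammalian cells has no substantial bacterial source unless contaminated, so this is unlikely, and an endotoxin assay would check it cheaply.

We should also consider that these substrains differ at loci besides Tlr4. Another variant would need a large effect on vaccinia resistance. Given their close relationship and the known signalling defect, TLR4 is the likelier cause, though a knockout on a matched background would establish it more firmly.

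We can therefore conclude that the results support a protective role for TLR4 signalling in these males at the high dose, with the brighter mutant lungs suggesting poorer control of viral replication. TLR4 is not needed to survive the low dose. We have not shown that it recognises vaccinia directly, since it could instead respond to molecules released by damaged tissue.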